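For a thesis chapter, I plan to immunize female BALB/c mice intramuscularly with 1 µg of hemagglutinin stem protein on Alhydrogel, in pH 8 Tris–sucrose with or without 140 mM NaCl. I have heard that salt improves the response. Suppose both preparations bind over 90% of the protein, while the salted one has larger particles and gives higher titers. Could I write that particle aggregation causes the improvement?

No, as you can see by tracing how the data arise. Antigen, aluminum and pH are fixed, and binding is nearly complete in both arms. That leaves NaCl responsible, and it does improve both titers and protection in this system.

However, the addition that enlarges your particles also turns a strongly hypotonic injection into a nearly isotonic one. Since the two changes travel together, your titers could reflect either, or something else.

Write that salt increases potency in a way that percent adsorption misses, offer aggregation and tonicity as candidate explanations, and adopt the salted preparation as your benchmark.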